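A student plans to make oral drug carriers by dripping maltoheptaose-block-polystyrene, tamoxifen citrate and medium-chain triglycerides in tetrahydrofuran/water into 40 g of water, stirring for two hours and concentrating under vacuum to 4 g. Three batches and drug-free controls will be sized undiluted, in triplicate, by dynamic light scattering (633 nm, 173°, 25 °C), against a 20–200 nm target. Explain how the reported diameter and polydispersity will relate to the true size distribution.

The reported Z-average will be an intensity-weighted hydrodynamic diameter, somewhat larger than the number-average diameter, and suitable for judging the batches against the 20–200 nm target. The polydispersity index (PDI) will describe the breadth of that intensity-weighted distribution.

The instrument measures diffusion and converts it to size through the Stokes–Einstein equation, so the diameter includes the hydrated maltoheptaose shell. Scattering from small particles rises roughly with the sixth power of diameter, giving larger particles disproportionate weight. The gap from the number average is therefore modest when the PDI is below about 0.1 and widens as the distribution broadens. For a single population, PDI is approximately (standard deviation/mean)², so 100 nm at a PDI of 0.1 implies a standard deviation near 30 nm.

Measuring undiluted might raise concern about multiple scattering, which lowers apparent size. However, backscatter detection at 173° can sample close to the cuvette wall, keeping this small unless the dispersion is very milky. The tenfold evaporation also removes nearly all the tetrahydrofuran, so water's viscosity is appropriate for the calculation.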